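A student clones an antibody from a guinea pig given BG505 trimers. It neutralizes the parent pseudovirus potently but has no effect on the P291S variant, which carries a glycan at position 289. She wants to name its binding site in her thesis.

Escape arises whenever a mutation disturbs binding, including from beside the epitope.

**Has she identified a 241/289 hole antibody?** She cannot tell, because C3/V4 antibodies also fail against P291S.

**What should she measure next?** She should compare IC50 values across the parent, individual 241, 289 and 465 knock-ins, and C3/V4 mutants, looking for reproducible increases above twofold.

**How should she interpret them?** Escape through 357–360 changes and 339/392 glycan removal, sparing 241, supports C3/V4. Escape through 357–360 and 465, sparing 241 and 289, provisionally suggests C3/465. Escape through 241, sparing C3/V4 mutants, supports the hole once imaging excludes a fusion-peptide footprint.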